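A 50 kDa band that vanishes with reductant seems to prove a disulfide-linked protein complex. On leaf immunoblots, however, it can be background, probably on Rubisco, arising by an unknown mechanism. A plant lacking the target provides the test. In general, the right size and plausible behaviour do not establish identity.

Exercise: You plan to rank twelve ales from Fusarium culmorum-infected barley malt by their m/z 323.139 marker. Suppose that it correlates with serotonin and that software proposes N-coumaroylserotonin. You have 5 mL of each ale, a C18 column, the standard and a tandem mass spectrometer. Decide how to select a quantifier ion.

Solution: The proposed name depends on a value that other molecules can share, which favours whichever candidate was expected. The precursor corresponds to the band, and the serotonin correlation to its convincing response to reductant. Borrowing the standard's quantifier could leave you ranking noise.

Take the ion from the sample's spectrum. In such beer the feature broadly resembles coumaroylserotonin, but its acyl ion is 131.050 (cinnamoyl), not 147.044 (coumaroyl). Since the precursors match, the extra oxygen must be on the amine half. Optimise 323.1 → 131.05 on an ale extract, and check that spiked standard forms a separate peak at 147.04. Rank the ales by relative response, as you have no matching calibrant.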